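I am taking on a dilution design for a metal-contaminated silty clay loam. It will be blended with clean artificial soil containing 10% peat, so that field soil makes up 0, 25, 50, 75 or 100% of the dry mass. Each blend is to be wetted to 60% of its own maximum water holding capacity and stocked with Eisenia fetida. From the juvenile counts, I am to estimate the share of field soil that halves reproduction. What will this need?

Every blend is a different soil with its own pores. At 60% of capacity, estimated suction in fine soil can be tens of times that in artificial soil. I should expect suction to climb along with the metal dose, and the counts could not separate the two. I will aim for pF 1.6 (−40 hPa) throughout.

1. I will pack each sieved blend as in the vessels, and measure dry bulk density and retention in triplicate from pF 0 to at least 2.5.
2. I will fit a van Genuchten curve to each, or a bimodal curve if that fits badly.
3. I will multiply volumetric water content at pF 1.6 by water density and divide by dry bulk density. That gravimetric target stands even above 60% of capacity. The artificial soil should need about 55%, and the field soil could need 65–80%.
4. I will blend while the soils are fairly dry, then wet each vessel separately to limit compaction, counting the water already present.
5. I will check worm-free vessels after two days and hold water content within 10% of the target value.

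Is this sure to work? No. It removes the suction difference, and E. fetida gives valid controls at pF 1.6 in artificial soil and in natural soils of this texture. For blends, that is something I expect and must check. Nor is it established that reproduction is better than at 60%, and the blends will still differ in properties such as pH that affect toxicity.

To see whether moisture limits breeding, I can use a clean soil resembling the site's, with eight untreated vessels at each moisture and artificial soil alongside, all with the same worm batch and food. More juveniles at pF 1.6, beyond replicate scatter, would mean 60% is too dry for that soil. If there are fewer, or both trail artificial soil badly, I will check aeration, compaction, pH and contamination. A tie would leave open an effect of moisture on metal uptake, so in that case too I will run the whole series at pF 1.6.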